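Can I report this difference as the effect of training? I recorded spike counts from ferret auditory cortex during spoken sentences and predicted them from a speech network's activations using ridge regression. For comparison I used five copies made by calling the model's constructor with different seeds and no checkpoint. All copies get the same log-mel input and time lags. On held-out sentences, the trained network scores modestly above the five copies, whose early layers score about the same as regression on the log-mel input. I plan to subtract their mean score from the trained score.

Best answer: Yes, go ahead. That subtraction can mislead when the comparison network is made by shuffling trained weights. Shuffling can destroy stimulus information that a fresh network would pass on, and the loss then gets credited to learning.

Your copies came straight from the constructor, so they have the default initialization and never held trained weights. Their early layers also match the regression on their own input, as a sound control should. Report the trained score minus their mean, with the spread across seeds and the log-mel score beside it.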